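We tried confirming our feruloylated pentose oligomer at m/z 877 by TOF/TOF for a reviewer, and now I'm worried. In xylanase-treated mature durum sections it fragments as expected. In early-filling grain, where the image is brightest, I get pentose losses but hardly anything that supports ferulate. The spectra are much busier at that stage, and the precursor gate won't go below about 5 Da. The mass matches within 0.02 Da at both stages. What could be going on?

My best bet is that the young grain peak is mostly the M+2 isotope of an acetylated pentose oligomer at 875. Young wheat arabinoxylan is heavily acetylated, hence the busy spectra. That isotope falls about 0.01 Da from your target, and your gate admits 875 itself.

Look for a dominant 875 and 42 Da ladders. Then digest adjacent sections with xylanase plus an acetylxylan esterase that spares ferulate. Once 875 is gone, image and fragment any remaining 877.

Glucuronic acid also fits, adding 176.032 Da against ferulate's 176.047. Treat digests from both stages with 0.1 M NaOH for two hours at room temperature, desalt and rerun beside untreated aliquots. Both esters will disappear, so survival of 877 supports glucuronic acid.

If it remains ambiguous, use LC-MS/MS with UV detection at 325 nm, or imaging above 100,000 resolving power. Your mature grain assignment is supported, but tell the reviewer that the early signal is unassigned for now.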